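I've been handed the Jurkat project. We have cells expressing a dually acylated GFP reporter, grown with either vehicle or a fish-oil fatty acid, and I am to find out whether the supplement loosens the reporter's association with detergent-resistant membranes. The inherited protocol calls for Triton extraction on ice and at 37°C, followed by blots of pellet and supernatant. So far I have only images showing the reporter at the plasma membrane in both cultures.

What would a partial effect look like? A loosely held reporter could still pellet on ice, and even a firmly held one should dissolve at 37°C. I could get matching blots whether or not the supplement does anything. I need a temperature at which normal association barely holds, so that anything weaker gives way.

I'll try 20°C, but that figure has little evidence behind it and may not suit T cells. First I'll extract vehicle cells at several temperatures around it, pick the one where release just begins, and fix it before touching the supplemented cells.

Both groups then get 10 minutes in pre-equilibrated 1% Triton X-100, in a controlled block because the bench drifts. I'll blot equal shares of each fraction, calculate background-subtracted pellet/soluble ratios, and apply Welch's t-test to at least three independent cultures per group.

Ice and 37°C stay as controls, with cytosolic GFP to check lysis. If the ratio drops only in the middle, I can say association is weakened, though not whether lipids, acylation or anchoring proteins changed.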